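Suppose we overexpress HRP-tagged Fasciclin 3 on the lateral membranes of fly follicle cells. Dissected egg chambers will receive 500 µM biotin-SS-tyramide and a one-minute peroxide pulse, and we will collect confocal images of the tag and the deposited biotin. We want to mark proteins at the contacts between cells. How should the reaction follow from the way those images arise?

HRP turns substrate into radicals, and the image records where they attach. Signal therefore represents neighbours only if attachment stays local. In follicle cells, this recipe breaks that condition, marking mainly basement membrane micrometres away.

Radicals may diffuse there, or stray enzyme may work there. Neither account is proven, but both make deposition depend on substrate and time, so reduce one. Use 10 µM for one minute, which restores local labelling, or stop 500 µM at 15 seconds. For each new bait or preparation, titrate until images place most biotin at the bait.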